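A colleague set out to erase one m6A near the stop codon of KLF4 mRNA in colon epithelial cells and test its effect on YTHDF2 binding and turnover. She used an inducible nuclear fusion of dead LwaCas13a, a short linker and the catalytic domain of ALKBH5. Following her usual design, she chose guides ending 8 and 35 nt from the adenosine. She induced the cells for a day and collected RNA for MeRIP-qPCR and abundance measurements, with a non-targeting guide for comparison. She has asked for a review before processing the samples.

The guides should be replaced before any more work is done. Leaving the adenosine unpaired seems sensible for an enzyme that prefers single-stranded RNA, and distant guides can serve full-length ALKBH5 on dCas13b. This particular editor, however, appears to need the spacer lying across the methylated base. Even a 3-nt offset can abolish editing, so a negative result from her samples would say little about the site's function.

She should count the adenosine as position 0 and select a unique 28-nt stretch that includes it, with −14 to +13 as the first choice. The reverse complement of that stretch is the spacer. Nobody has established where in the spacer the base is best placed, so she should try one or two other overlapping stretches and keep whichever removes most methylation. Her existing guides become probable negative controls. They also provide a useful check, since direct support for such a tight limit comes from a single site.

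She should also move to the cytoplasmic fusion. A nuclear editor can remove the mark without raising abundance, which makes it a poor tool for YTHDF2-mediated decay.

For the readout, she should induce for roughly 24 hours and use SELECT, in which m6A hinders elongation and ligation ahead of qPCR. She subtracts the Ct of an unmethylated KLF4 position from the target Ct, then subtracts the same difference for uninduced cells. This gives ΔΔCt, and a value of 2^(−ΔΔCt) above 1 indicates demethylation. Removal will be incomplete, and MeRIP can make it look smaller still by pooling nearby marks. Any close neighbour needs a separate assay.

Alongside her non-targeting control, she must run the winning guide with the inactive H204A fusion. A complex bound over the site can obstruct YTHDF2 without changing methylation. Only a drop in input-normalised RIP signal greater than the H204A drop can be assigned to loss of the methyl group.

If she later changes the Cas13, linker or enzyme, she should tile overlapping and flanking guides afresh.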